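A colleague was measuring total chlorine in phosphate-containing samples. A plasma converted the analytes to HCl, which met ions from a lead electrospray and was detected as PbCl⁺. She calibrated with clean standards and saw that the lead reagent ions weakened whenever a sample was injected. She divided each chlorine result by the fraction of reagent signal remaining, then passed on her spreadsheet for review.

These results are probably too high. With lead in a phosphorus matrix, reagent depletion overstates chlorine signal loss roughly threefold. Phosphoric acid converts the reagents into PbH₂PO₄⁺, which probably still ionizes HCl, although that reaction is inferred. Lead favors chloride, as its aqueous formation constants for chloride and nitrate suggest.

She should undo the division and inject a fixed chlorine concentration at phosphate levels spanning her samples. Dividing each response by the clean response gives the retained fraction, S. She should then divide blank-subtracted results by the matching S and confirm them by spike recovery.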